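A population grown under a handicap tends to fill with members that have got around it. Today's reading offered a case in yeast. A deletion strain from a much-copied collection can withstand a night of drug treatment that kills its newly made equivalent, probably because compensating mutations have spread. The old stock makes the original damage look slight.

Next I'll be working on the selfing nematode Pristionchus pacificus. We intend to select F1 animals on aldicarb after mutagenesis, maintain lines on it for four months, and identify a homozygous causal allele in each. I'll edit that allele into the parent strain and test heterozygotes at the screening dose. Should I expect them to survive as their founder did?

I too would be equating a long-propagated stock with its starting state, after months in which costs could be shed. My line is the collection strain, and my edited worms are the fresh version. But where yeast probably gains a mutation, my line might lose one.

An F1 can owe its survival to two recessive loss-of-function alleles, both heterozygous. Selection may fix one that suffices when homozygous, while its partner in an essential gene is eliminated. My rebuilt heterozygotes would then die. This is only a suspicion, borrowed from sparse C. elegans evidence, and a true dominant would pass.

To make failure interpretable, I'll preserve the earliest progeny and sequence them with the parent, retaining heterozygous variants even if the line breeds true and one gene rescues it. If my single heterozygotes die, I'll add each mapped candidate partner and compare doubles with singles, scoring plenty because survivors may be scarce and scrawny.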